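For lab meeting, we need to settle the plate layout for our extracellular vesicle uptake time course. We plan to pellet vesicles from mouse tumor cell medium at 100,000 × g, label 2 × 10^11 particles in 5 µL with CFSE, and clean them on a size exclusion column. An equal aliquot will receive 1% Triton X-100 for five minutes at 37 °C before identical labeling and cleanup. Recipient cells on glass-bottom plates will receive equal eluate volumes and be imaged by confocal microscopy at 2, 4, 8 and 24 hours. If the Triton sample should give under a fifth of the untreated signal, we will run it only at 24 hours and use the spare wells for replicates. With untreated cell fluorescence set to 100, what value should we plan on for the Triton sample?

It's tempting to plan on nearly zero, because Triton should dissolve the vesicles and the column should remove what they release. Before giving up wells, though, we should ask how that could fail.

Free dye should mostly be retained by the column, as should Triton micelles, making detergent injury to the cells a lesser concern. Protein aggregates in our pellet could take up label and survive both steps, although we don't know how abundant they are.

The more basic question is whether we have enough detergent for such a concentrated sample. At 1%, 5 µL holds about 50 µg of Triton, and 50 µg divided by 625 g/mol is 80 nmol. If we assume 100 nm vesicles and 0.65 nm² per lipid, the two leaflets contain about 2 × 4π × 50²/0.65 ≈ 10^5 lipids. Our sample then holds 2 × 10^11 × 10^5 = 2 × 10^16 molecules, and dividing by 6 × 10^23 gives 33 nmol.

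That leaves only 80/33 ≈ 2.4 detergent molecules per lipid. This is marginal even for fluid membranes, and ours are probably rich in cholesterol and sphingomyelin, which resist solubilization. Larger vesicles would worsen the ratio, while nonvesicular particles in the count would improve it. Warming helps, but five minutes cannot make up for too little detergent. Permeabilization might reduce labeling by releasing esterases and contents, yet surviving membranes could still carry labeled protein through the column and into cells.

We should therefore plan on roughly 60 and keep the Triton sample at all four time points. That number is a judgment, and anything from 30 to 100 would be unsurprising, but we can be moderately confident it won't fall below 20. As one precaution, we should compare particle counts in the two eluates before interpreting the remaining signal as nonvesicular.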